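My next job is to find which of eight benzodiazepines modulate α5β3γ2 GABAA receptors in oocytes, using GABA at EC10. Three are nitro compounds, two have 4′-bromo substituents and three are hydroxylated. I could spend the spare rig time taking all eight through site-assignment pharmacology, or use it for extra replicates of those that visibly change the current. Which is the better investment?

The second option trusts a total to reveal any activity, but opposed effects subtract. Worm survival tests have this weakness: a diet's early benefit can disappear when later deaths are counted in.

Here, classical-site potentiation could be the benefit and inhibition elsewhere the counterweight, leaving me to dismiss a real modulator. Such masking probably occurs with some 4′-halogenated compounds at α1β2γ2. For my bromo pair at α5, I can only suspect it.

I'll take all eight forward. Every flat or inhibitory compound gets 1–3000 nM with and without 3 µM flumazenil, in at least four independent experiments corrected for rundown. If flatness conceals opposing actions, blocking the classical site should send currents progressively below the GABA-plus-flumazenil baseline, so that is the comparison I'll plot.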